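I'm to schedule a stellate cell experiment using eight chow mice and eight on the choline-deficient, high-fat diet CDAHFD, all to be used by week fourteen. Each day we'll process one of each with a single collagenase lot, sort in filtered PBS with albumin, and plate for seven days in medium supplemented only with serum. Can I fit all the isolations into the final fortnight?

Batch effects would be the usual objection, but daily pairing and one enzyme lot take care of those.

What bothers me more is that all our protection against microbes faces outward, although half the tissue comes from sick animals. If illness lets bacteria settle in an organ, dissociating it releases them among the cells, and warm medium does the rest. Clean controls give no warning.

With CDAHFD, preparations can be contaminated every time even though chow ones are fine, probably through bacteria crossing from the intestine. On this schedule I could use up several diet mice before recognising the pattern, then waste the remaining days remaking solutions. I'd have eight control cultures and nothing to compare them with.

So I'll request an extra pair for week ten, and run them beside a buffer-only well, looking for bacteria daily. Only the EGTA perfusion will go without antibiotics. Digestion, wash, gradient, staining and sorting buffers all get penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. The pilot will also let me gate the fragile, green-autofluorescent cells these livers yield, which seem to be stellate cells still full of droplets despite fibrosis. I'll keep antibiotics in the medium and treat both groups alike, because their effects over seven days are untested. I'll commit to the final fortnight only if that pilot stays clear.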